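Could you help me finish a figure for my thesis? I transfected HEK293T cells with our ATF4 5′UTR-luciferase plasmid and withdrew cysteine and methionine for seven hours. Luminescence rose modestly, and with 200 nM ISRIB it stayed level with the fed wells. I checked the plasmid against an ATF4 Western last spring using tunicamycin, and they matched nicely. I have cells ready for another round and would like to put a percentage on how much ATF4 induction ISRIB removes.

A percentage taken from that plate would probably overstate the loss of ATF4. When cysteine and methionine are missing, ISRIB can hold luciferase at baseline while endogenous ATF4 remains partly induced. Your spring Western validated the plasmid for ER stress only, so the most useful addition is a blot of starved cells.

1. Plate six conditions: complete medium, starvation medium and tunicamycin, each with vehicle or 200 nM ISRIB. Prepare sister wells for luminescence and blotting, and repeat on separate days.
2. Harvest everything at seven hours. Quantify ATF4 within the blot's linear range and correct for loading.
3. Examine the starved-to-fed luciferase ratio before setting the starved signal to 100%. With a modest rise like yours, a remaining response could be lost in well-to-well variation.
4. Compute inhibition as (S − I)/(S − U), where S is stress alone, I is stress with ISRIB, and U is unstressed. Do this separately for light and band intensity under each stress. If S − U is comparable to the replicate noise, mark that estimate as unreliable.
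5. Show both values in the figure, and take your percentage for ATF4 protein from the blot.

If a band survives starvation plus ISRIB while the tunicamycin response disappears, your compound is working. Phosphorylated eIF2α should persist too, since ISRIB acts downstream of it. To pursue the surviving band, titrate ISRIB to look for a plateau, and measure ATF4 mRNA and protein decay. A luciferase control without the upstream open reading frames will show whether starvation restricts synthesis of the enzyme generally.

Avoid assigning a mechanism in your thesis, because the cause is unsettled. The mismatch is known from a single cell line and dose, sampling times may have contributed, and there is no established correction factor. Your matched samples will have to supply its size.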